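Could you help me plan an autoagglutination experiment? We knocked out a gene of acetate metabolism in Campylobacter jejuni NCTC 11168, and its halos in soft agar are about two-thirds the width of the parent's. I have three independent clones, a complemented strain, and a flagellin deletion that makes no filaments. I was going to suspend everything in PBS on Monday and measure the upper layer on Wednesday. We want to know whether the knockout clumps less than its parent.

Make Mueller-Hinton (MH) broth with 0.002% Tween-20 your main medium, and take the main reading on Tuesday. Your mutant still swims, so any flagellar defect is probably partial. Such a defect can go unseen in both PBS and plain MH broth, and waiting two days can hide it even with detergent.

1. Grow the parent, the three clones, the complemented strain, and the flagellin deletion overnight on MH agar, then harvest into MH broth. Using all the clones helps you avoid being misled by phase variation.
2. For each strain, fill three glass tubes with 5 mL at an OD600 of 1.0, including 10 µL of 1% Tween-20 per tube. On this first run, also prepare suspensions in PBS and in plain broth.
3. Withdraw the top 1 mL at once for the initial OD600, blanking with the matching medium.
4. Stand the remaining 4 mL in air at room temperature where nobody will bump the rack.
5. Carefully withdraw and read the top 1 mL at 24 hours and at 48 hours.
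6. Express autoagglutination as 100 × (initial OD − later OD) / initial OD.

Look for knockout values between the settling parent and the suspended flagellin deletion, with recovery on complementation. A gap that closes on Wednesday suggests slower agglutination. Good separation of the two controls does not by itself show that a medium can resolve a partial defect.

Should parent and knockout both clear by Tuesday, add separate tubes for earlier times. Then settle on the conditions, repeat from fresh cultures, and report all three media.

This recipe rests on limited evidence involving a single gene, and nobody knows whether early PBS readings would serve as well. Whatever the tubes show, count flagella by electron microscopy and measure swimming in 0.4% MH agar, since other agars can even reverse a swimming difference.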